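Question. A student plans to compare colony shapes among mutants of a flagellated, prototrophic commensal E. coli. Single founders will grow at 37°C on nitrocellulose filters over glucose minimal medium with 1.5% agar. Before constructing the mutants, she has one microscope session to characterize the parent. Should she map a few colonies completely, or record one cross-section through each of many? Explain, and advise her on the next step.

Model answer. One section represents a colony only if growth is symmetric, an assumption that here rests on a stiff gel separated from the cells by a filter. An inserted layer creates a new surface, on which movement blocked by the original one may resume and skew growth.

Her flagellated cells may therefore spread unevenly across the nitrocellulose. Single sections would cut long and short axes at random, making distorted colonies look merely large or small. She should choose complete maps, which reveal asymmetry.

Hard agar fails to immobilize K-12 on PVDF, where deleting fliC restores reproducible, axially symmetric colonies. Her strain and filter need their own check, so she should prepare a ΔfliC derivative and map both strains at 24 hours, comparing outlines and height profiles across directions. If the deletion gives symmetry, it should become the control and the background for every mutant. She should retain flu and fimA, whose removal is unnecessary in K-12 and could alter shape.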